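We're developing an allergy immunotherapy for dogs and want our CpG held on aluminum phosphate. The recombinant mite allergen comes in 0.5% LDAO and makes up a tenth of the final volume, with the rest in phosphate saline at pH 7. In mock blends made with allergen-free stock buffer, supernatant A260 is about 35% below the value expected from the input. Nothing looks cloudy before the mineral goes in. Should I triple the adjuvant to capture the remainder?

First find out whether the mineral captured any. Your blend contains 0.05% LDAO, enough to pull free CpG from solution at pH 7 in saline, probably as a precipitate you cannot see. Since aluminum phosphate and CpG are both negative, I would suspect that before adsorption. Not every laboratory sees this, so test your oligo directly.

Leave out aluminum and prepare replicates with and without 0.05% LDAO, plus any lower carryover you could achieve. The detergent-free set is crucial, because a control containing LDAO can suffer the same loss. Follow your normal incubation and spin, read against matching blanks, and divide each A260 by the detergent-free reading. Investigate a shortfall by removing ingredients one by one.

Only where that ratio equals one within error should you add mineral and calculate binding as 1 − sample/control. Check the result against the mineral's zeta potential.

To get CpG onto particles, try aluminum hydroxide in roughly 2 mM phosphate, adding allergen last. Retest complete blends fresh and stored, since even trace LDAO may cause losses with protein present.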